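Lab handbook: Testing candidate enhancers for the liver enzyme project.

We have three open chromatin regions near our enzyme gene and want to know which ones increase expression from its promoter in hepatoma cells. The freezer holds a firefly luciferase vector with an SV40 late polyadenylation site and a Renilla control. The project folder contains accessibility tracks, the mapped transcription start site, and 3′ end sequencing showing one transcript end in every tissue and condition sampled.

1. Build matched firefly plasmids carrying the native promoter with and without each candidate, and keep the SV40 site. This comparison supplies the answer, so nothing else should differ. The SV40 site can mislead when a gene has alternative 3′UTRs, because its efficient cleavage masks an enhancer that improves processing at a weak proximal site. Our gene has one transcript end and no such proximal site, so the ordinary design is appropriate.

2. Sequence the inserts and prepare all plasmids by the same procedure. Cloning errors and uneven DNA quality can look like regulatory effects.

3. Include a promoterless vector and an enhancer known to work in these cells. The first shows the background, and the second shows that the assay can detect activation.

4. Transfect equimolar amounts of firefly plasmid with a fixed amount of Renilla, and equalize total DNA with carrier. Inserts change plasmid size, so equal masses would deliver unequal copy numbers.

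5. Run triplicate wells on at least three separate days. Wells reveal pipetting variation, while separate transfections show whether an effect repeats.

6. Harvest all wells at the same time, usually 24 to 48 hours after transfection. Read both luciferases within the instrument's linear range, because saturation compresses differences.

7. Subtract the signal of untransfected cells and divide firefly by Renilla to correct for delivery. Divide each candidate's mean ratio by that day's promoter-only mean, and report the fold change with its uncertainty across days.

8. Read a reproducible increase as transcriptional enhancer activity. If the controls worked and a candidate stays flat, record that no transcriptional enhancement was detected with this promoter in these cells.

9. Follow up active regions by deleting or silencing them and measuring the gene's total mRNA, since a plasmid cannot establish what a region does in its chromosome.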